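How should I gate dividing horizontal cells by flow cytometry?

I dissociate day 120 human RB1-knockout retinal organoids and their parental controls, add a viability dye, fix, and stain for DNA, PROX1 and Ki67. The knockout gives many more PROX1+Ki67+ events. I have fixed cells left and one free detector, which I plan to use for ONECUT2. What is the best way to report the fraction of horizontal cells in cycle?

Give that detector to a cone-lineage marker such as RXRγ. Without RB1, proliferating human cone precursors can express PROX1, so your gate may fill with dividing cells even while horizontal cells dwindle. They can transcribe ONECUT2 too, which makes it an uncertain safeguard.

Gate viable singlets strictly, since a neuron stuck to a cone precursor would carry both labels. Then plot PROX1 against RXRγ. PROX1+RXRγ− events are candidate horizontal cells, and your cycling fraction is Ki67+ candidates divided by all candidates. Report double-positive events separately as cone-like, and divide them by all PROX1+ events to measure contamination in each genotype. Estimate cells per organoid as well, because tumor growth lowers every other population's percentage.

Check that the exclusion spares neurons in your parental organoids. If it does not, try CRX or OTX2 and confirm that it labels the tumor cells. Should cycling candidates remain, run another tube with VSX2, since progenitors can also express PROX1. This gating has not been benchmarked, so compare it with single-cell RNA sequencing if you can.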